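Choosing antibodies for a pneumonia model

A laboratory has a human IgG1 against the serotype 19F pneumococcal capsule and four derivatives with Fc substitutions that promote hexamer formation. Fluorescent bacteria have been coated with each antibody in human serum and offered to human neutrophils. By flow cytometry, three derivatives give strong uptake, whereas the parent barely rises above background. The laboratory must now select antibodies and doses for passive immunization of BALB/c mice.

These curves describe activity with human complement, but the animals will supply their own. A wild-type IgG1 that seems almost inert in human serum can drive phagocytosis in mouse serum and protect mice. An advantage of tens of fold may therefore become only a few fold in animals. Selection should include the recipient's serum.

1. Prepare reactions with 2.5% BALB/c serum. Although mouse complement is reputed to be weak, this amount supports uptake by human neutrophils. Increase it only if a positive control barely exceeds background.
2. Prepare parallel reactions with 2.5% pooled human serum depleted of IgG and IgM.
3. Confirm equal binding, then dilute each antibody twofold from about 8 µg/mL.
4. For each serum, include no antibody, an irrelevant IgG1, and every candidate in serum heated at 56°C for 30 minutes. Heating should abolish complement-dependent uptake.
5. Opsonize fluorescent bacteria, preferably the challenge strain, for 20 minutes at 37°C. Add one neutrophil per ten bacteria, shake for 30 minutes, and fix. Verify internalization by confocal microscopy.
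6. Plot raw mean neutrophil fluorescence, since normalizing to the parent conceals its change between sera. Within each serum, divide the parent concentration by the mutant concentration giving equal uptake. If the parent never reaches that level, report a lower bound.
7. Choose for mice from the mouse curves and judge clinical promise from the human curves, favoring antibodies active in both. Confirm finalists in 5% normal human serum, which contains natural antibodies.

If the advantage shrinks in mouse serum, plan for a smaller effect, although the mutant may still win at equal doses. The evidence covers only one antibody family, and mouse serum is not a validated predictor of protective dose. Check by giving the parent at the mutant's dose and about three times higher. Measure bacteremia and survival, because 24-hour lung counts may miss differences. Analyze the sexes separately, as males may be less well protected.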